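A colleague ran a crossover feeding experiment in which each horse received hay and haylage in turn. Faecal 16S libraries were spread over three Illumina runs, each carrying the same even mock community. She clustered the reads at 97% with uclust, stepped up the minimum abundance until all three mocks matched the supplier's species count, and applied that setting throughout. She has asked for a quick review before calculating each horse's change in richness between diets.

Those paired differences would miss much of any change among rare gut bacteria. A cutoff chosen to perfect a mock can remove something like half of faecal richness. How much of that is real is uncertain, but a mock containing only abundant members cannot reveal the loss, and pairing cannot restore it.

I would return to the reads and exclude PhiX and other non-16S material before clustering. Remove singletons and doubletons, then start at 0.005% of the whole table. Mask the diets and tabulate each sample's OTUs at neighbouring cutoffs, lowering the value if credible OTUs abundant in one horse are lost.

The mocks will probably look several-fold too rich again, because uclust can generate spurious OTUs by the hundred. Check the extras for mosaics of mock sequences, which are chimeras, and for matches to horse libraries, which suggest contamination. Then switch to UPARSE, mothur or a denoiser, where far fewer usually remain.

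Calculate the within-horse changes at equal depth under each cutoff. Resequencing a few faecal samples across runs would show how much variation is technical.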